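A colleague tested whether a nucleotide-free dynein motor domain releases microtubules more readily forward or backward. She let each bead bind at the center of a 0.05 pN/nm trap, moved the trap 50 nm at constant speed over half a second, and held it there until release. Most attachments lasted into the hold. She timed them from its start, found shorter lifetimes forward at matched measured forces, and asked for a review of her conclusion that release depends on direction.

Plateau lifetimes arise in two stages: the instrument brings a bond to a force, and the bond then waits there until it breaks. Interpreting the wait becomes doubtful when the first stage is a near-instant jump. Loading at thousands of pN/s may alter the bond and produce a directional difference absent under slow ramps. That concern rests on one dynein fragment, and the spike remains a proposed cause.

Here the move took half a second. The nominal loading rate was 0.05 pN/nm × 50 nm ÷ 0.5 s, or 5 pN/s, and compliance only lowers it. Her bonds started unloaded and were loaded as gently as they would be in a slow-ramp control. There is no spike to investigate, so the ordinary lifetime analysis should go ahead.

1. Assign each event a direction from the microtubule's polarity, and retain single-step releases consistent with one molecule.
2. Calculate the holding force from stiffness times the bead's displacement from the trap center. Group events at matching forces, as she did, because linkage stretch leaves the load below the nominal 2.5 pN.
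3. Start the clock when the hold begins. Bonds that broke on the way never reached that force and contribute no plateau time.
4. Estimate each group's release rate as the number of releases divided by total time held. Any attachment still intact when recording stopped contributes time but no release.
5. Plot survival on a logarithmic axis. A roughly straight line supports quoting a single rate.
6. Bootstrap over beads to put a confidence interval on the ratio of forward to backward rates.

If that interval lies above one, her conclusion stands for this construct at the forces tested. She should state the travel time in her methods and report the result. No additional loading experiment is needed.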